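Have you ever wondered how more data could give a worse count? When pooled cells are identified by sequenced tags, extra reads can lead some programs to label more single cells as pairs. Possibly, traces of other tags start to pass for signal, and every cell offers several chances for that mistake.

Or consider malaria genes that are declared essential because nobody can knock them out. The procedure also fails on some unnecessary genes, and if nearly all those tested are unnecessary, such failures can make up most of the list. In each case, a modest error rate is multiplied by a large ordinary population.

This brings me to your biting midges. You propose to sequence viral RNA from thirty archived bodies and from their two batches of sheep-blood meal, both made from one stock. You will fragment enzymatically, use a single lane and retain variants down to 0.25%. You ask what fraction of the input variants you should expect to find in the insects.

Your denominator is a list of exceptions drawn from thousands of mostly uniform sites, and such lists collect errors. Each site is like a single cell or an unnecessary gene, with a small chance of being misclassified. False entries arising only in the meal would lower your fraction and make the midge seem a tighter barrier than it is. As with the knockouts, repetition won't expose a fault that every replicate shares.

In mosquito work, certain bloodmeal batches have an excess of rare G>U calls, probably from oxidation in blood, despite enzymatic fragmentation. For midges this is only a suspicion, so please test it before predicting a number. Compare all twelve substitution types in each meal and the bodies, at matched depth and in genome orientation. Damage should appear as scattered G>U enriched only in meals. If you see that, take your input list from an unaffected batch or from the stock itself.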